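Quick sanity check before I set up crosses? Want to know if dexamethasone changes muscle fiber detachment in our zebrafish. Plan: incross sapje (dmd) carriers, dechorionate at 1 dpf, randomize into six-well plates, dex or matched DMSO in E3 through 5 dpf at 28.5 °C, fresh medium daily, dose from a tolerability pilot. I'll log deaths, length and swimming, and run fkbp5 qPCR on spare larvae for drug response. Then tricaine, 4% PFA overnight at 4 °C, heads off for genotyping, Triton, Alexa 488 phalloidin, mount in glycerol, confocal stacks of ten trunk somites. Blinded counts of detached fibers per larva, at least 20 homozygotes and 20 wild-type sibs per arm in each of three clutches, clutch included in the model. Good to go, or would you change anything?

A sapje larva's fibers tear from the myosepta when it contracts, so I first wonder what makes it move during these five days. It is dechorionated, disturbed daily for medium changes, and eventually collected. Each disturbance could add damage, but both arms get the same handling, and dechorionation comes before most detachment appears. Dexamethasone might make it swim less or grow more slowly, sparing fibers indirectly. You already log swimming and length, so you would have evidence of that when interpreting a benefit.

Does the larva actually experience the drug throughout? Dexamethasone is taken up from the water, the chorion is gone, and daily replacement should keep exposure reasonably steady. Induction of fkbp5 will show whether the receptor responded, which makes a null result more informative. The pilot and death log address the risk of losing the sickest animals before counting.

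Then I consider its last few minutes. A larva dropped awake into fixative could convulse and tear fragile attachments, but tricaine comes first and quiets it. Retracted fibers will not reattach during that short wait, and fixation preserves them. PFA followed by Triton suits phalloidin, with no methanol step to spoil actin binding, and glycerol mounting is compatible. Removing heads after fixation leaves the scored trunk intact, while wild-type siblings would reveal tearing caused by processing or by the drug itself. Some early damaged fibers may have been cleared by 5 dpf, so the count reflects the damage present then, which is a reasonable endpoint for your question.

Finally, only a quarter of each clutch will be homozygous mutant. Twenty per arm takes about 160 embryos on average, and roughly 220 or more allows for chance and spares. That is achievable with good clutches and follows from your stated target.

I am fairly confident that none of these risks is large enough to warrant altering the design, because the existing steps either prevent them or would expose them. I would set up the crosses and go ahead as planned.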